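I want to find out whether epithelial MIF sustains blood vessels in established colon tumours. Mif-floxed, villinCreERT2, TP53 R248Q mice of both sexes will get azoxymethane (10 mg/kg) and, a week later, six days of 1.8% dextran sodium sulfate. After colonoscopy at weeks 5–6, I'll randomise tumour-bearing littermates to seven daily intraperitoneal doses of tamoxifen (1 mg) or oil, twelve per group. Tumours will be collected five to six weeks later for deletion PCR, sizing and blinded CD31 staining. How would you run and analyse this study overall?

Let's start with what villinCreERT2 was built for: normal gut epithelium, where villin is abundant, tamoxifen arrives readily and recombined stem cells replace the lining. Do our tumours share those properties? Largely, yes. These are vascularised, gland-forming epithelial tumours that generally retain villin, so seven doses should recombine much of their epithelium. Escaping clones could regrow, though, and bulk PCR cannot distinguish them from undeleted stroma. We'll therefore stain for MIF beside the CD31 sections.

Next, could tamoxifen or activated Cre mimic MIF loss? Tamoxifen affects oestrogen signalling and angiogenesis, and Cre can briefly damage crypt DNA. To mislead us, a one-week pulse would have to leave a substantial vascular deficit after roughly a month of recovery. That is unlikely, although an early growth delay could leave a small size difference. Oil is a reasonable main comparator, and a small tamoxifen-treated, Cre-positive, Mif-wild-type group would be useful support.

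We should also confirm that our R248Q allele is constitutive. A floxed version exists, and tamoxifen would delete that along with Mif. The genotype as written gives no reason to expect this, so checking the colony records is enough.

We can run the study as planned, randomising within sex and baseline colonoscopy burden, housing treatments separately to avoid tamoxifen transfer, and collecting at a fixed interval. Our primary outcome should be CD31-positive area per viable tumour area, with vessel counts, tumour size and number as secondary outcomes. We'll nest tumours within mice and adjust for sex and baseline burden, keeping all randomised animals in the main analysis. We can then compare size-matched tumours and MIF-negative versus MIF-retaining regions. Lower vessel density with confirmed epithelial deletion would support a role for MIF in sustaining the vasculature, while an earlier harvest would show whether vessel loss precedes slower growth.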